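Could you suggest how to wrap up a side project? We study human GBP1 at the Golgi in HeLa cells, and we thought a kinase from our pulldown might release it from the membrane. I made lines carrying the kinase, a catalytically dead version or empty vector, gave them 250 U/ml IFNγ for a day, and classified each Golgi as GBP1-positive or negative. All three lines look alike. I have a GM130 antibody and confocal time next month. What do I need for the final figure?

The most useful addition is a comparison at much weaker induction. At 250 U/ml, GBP1 and its partners may be too plentiful for the kinase to make a visible difference. Your classification also treats a faint Golgi and a brilliant one alike. So far, you know only that the positive fraction is unchanged at that dose.

1. Find the responsive range first. Treat the vector line with 0, 0.1, 0.3, 1, 3, 30 and 250 U/ml for 24 hours. Blot for GBP1 and quantify its Golgi signal. The support for this approach is limited and comes from mouse GTPases on vacuoles, so your window may lie elsewhere.

2. Take forward the weakest dose that gives reliable signal, one or two more below the plateau, and 250 U/ml.

3. Run all three lines at those doses. Verify that total GBP1 is comparable, since lower expression could mimic release.

4. Draw masks from GM130 alone and record background-subtracted GBP1 intensity within them. Keep confocal settings constant, with no saturated pixels. Begin with 20–40 Golgi regions per condition in each independent experiment.

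5. Compute 1 − (mean active intensity / mean control intensity) separately for every dose and experiment. Base confidence intervals on variation between experiments.

6. Test GBP1 phosphorylation directly, validating any phosphospecific antibody in GBP1 knockout cells. You may detect it even where localisation seems unaffected. If a treatment is known to displace GBP1 partially, include it to show that you can detect a modest loss.

For the figure, plot reduction against dose, with intensity distributions and positive fractions alongside. If only the active kinase lowers the signal, and the gap closes as interferon increases, your original conditions probably hid its effect. If the lines agree closely all along the responsive range, you have a negative result worth reporting.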